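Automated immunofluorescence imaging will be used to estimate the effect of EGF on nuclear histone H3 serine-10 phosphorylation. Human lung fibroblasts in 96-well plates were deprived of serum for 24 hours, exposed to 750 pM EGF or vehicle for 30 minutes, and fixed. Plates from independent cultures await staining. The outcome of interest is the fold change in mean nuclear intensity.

The primary endpoint will be H3K9me2S10ph staining, with conventional H3S10ph measured in parallel wells. Induced phosphate is expected beside dimethylated lysine 9, where many conventional antibodies cannot detect it. The dual-mark antibody must bind only its target among unmodified, K9me2, S10ph and K9me2S10ph peptides. After excluding mitotic nuclei, we will divide each well's background-corrected intensity by its plate's vehicle mean, separately for each antibody. Because this pattern is not consistent across laboratories, we will check both readouts before concluding that EGF has no effect.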